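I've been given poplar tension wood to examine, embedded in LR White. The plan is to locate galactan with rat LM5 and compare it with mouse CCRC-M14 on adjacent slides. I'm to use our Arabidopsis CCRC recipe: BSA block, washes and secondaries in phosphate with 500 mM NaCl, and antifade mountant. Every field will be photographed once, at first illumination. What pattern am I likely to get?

Bleaching would be the obvious worry when comparing brightness, but a single first exposure of each field takes care of that. I'm less comfortable carrying a very concentrated ingredient over to a different reagent without ever varying it. A substance that outnumbers the reactants so heavily needs only a slight effect to change their behaviour, and tolerance in one setting proves little about another. I remember that bacteria in mildly acidic broth can tolerate strong phosphate by itself, yet suffer much more from organic acids in its presence, possibly because of the extra ions.

My equivalent is the NaCl, with good CCRC labeling offering the false comfort. In Arabidopsis sections, that concentration can make LM and JIM antibodies bind unreliably, probably by weakening binding. The evidence is slim and isn't from poplar, so this is a suspicion. If it holds, LM5 will be dim or patchy and I'll underestimate the galactan epitope.

I'll start LM5 in 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl for washes and secondary dilution, leaving CCRC at 500 mM. I'll also label adjacent LM5 sections at 500 mM, matching lots, times and exposure, with known positive tissue and no-primary controls in both buffers. If salt is limiting, specific signal should be stronger at 100 mM. Only after that comparison will I question the secondary or the wood.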